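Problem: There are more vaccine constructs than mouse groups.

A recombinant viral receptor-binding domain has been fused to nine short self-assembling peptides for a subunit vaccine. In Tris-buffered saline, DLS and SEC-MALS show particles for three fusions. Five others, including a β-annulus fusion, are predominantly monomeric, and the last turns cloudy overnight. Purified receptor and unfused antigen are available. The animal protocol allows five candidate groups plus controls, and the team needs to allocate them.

Keep the five monomeric fusions in contention. A construct can show no assembly by either method and still induce substantially higher titers and stronger neutralization than unfused antigen. Weak oligomers might be favored in crowded tissue, or the peptide might interact with antigen-presenting cells, although neither explanation is proven.

1. Remove constructs only for poor purity, precipitation, inadequate yield or lost native binding. The cloudy preparation fails here. Record sizes without setting a minimum, and save monomeric fractions.

2. Test for avidity by surface plasmon resonance. Immobilize the receptor, inject fusion and unfused antigen separately at 200 nM for two minutes, and record fifteen minutes of dissociation. Plot ln(R/R0) against time, where R is the response and R0 its value when dissociation starts. The slope is −koff for simple binding. Run about six repeats and judge differences against their scatter. A shallower slope or stronger receptor ELISA signal is favorable, but lacking both does not disqualify a construct.

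3. Check lymph node retention if a few mice can be spared. Inject comparably dye-labeled fusion and unfused antigen into opposite footpads, and compare the popliteal nodes within each mouse for at least 72 hours. A fusion that is dimmer after one day can be brighter after three.

4. Allocate the five groups using these hints, prior evidence that each peptide assembles, and variety of peptide type. Include apparent monomers. Resolve ties in favor of small or shielded scaffolds, which tend to attract fewer antibodies to themselves than large cages do.

5. Immunize alongside unfused antigen with identical domain boundaries, dose and adjuvant. Measure neutralization, antigen titers and anti-scaffold titers.

Evidence for the dissociation and retention screens is sparse and supplies no cutoffs, so check afterward whether they tracked the immune response. Retain a size requirement if the product must be a defined particle or its epitopes need oligomerization.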